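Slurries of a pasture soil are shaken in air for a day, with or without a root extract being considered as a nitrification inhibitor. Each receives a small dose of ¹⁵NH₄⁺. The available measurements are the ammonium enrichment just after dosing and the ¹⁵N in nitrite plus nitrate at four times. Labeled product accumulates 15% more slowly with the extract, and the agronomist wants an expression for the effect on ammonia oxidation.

Reading this as 15% inhibition could credit the extract with blocking oxidation when it only accelerated mineralization.

Let R be the oxidation rate, F(t) ammonium's ¹⁵N fraction, and P the labeled product. Then dP/dt = R × F(t). For steady R over a duration T, integration gives:

R = ΔP / (T × mean F).

Substituting the initial fraction F₀ returns R × mean F/F₀ instead. Because mineralization releases unlabeled ammonium, F declines. With equal starting enrichment:

Apparent treatment ratio = true ratio × (mean F with extract / mean F without).

A ratio of 0.85 could come entirely from the last factor. Replication cannot remove it, and curvature barely reveals it: an exponential halving of F makes the rate about 28% low while r² stays near 0.99.

The missing measurement is therefore F through time. Repeat the slurries, measure ammonium's ¹⁵N fraction at every sampling, and obtain mean F as the area under that curve divided by T. Calculate R for each flask with its own mean. Only a decrease that remains supports inhibition.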